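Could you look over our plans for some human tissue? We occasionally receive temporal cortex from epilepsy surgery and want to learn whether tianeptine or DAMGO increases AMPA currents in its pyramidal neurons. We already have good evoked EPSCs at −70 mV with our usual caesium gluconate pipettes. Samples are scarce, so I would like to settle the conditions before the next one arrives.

Put 100 µM spermine in those pipettes. Losing polyamines through dialysis can raise EPSCs even at −70 mV, using up the enhancement you seek. Tianeptine and δ agonists seem to undo postsynaptic polyamine block, without requiring GABA-A disinhibition.

Support is inconsistent and largely from juvenile mouse CA1, and synapses with only edited GluA2-containing receptors should be little affected. Check your tissue by interleaving spermine-free cells, recording both groups from break-in.

For DAMGO, add field recordings with and without gabazine. Direct µ enhancement remains controversial, with some agonists only disinhibiting even when native polyamines remain.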